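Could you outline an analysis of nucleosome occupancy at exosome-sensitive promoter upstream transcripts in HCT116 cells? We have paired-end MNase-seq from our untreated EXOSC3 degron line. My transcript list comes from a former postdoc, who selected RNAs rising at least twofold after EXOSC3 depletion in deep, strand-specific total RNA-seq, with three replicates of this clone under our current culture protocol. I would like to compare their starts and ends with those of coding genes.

You can average over the list as it stands. An inherited catalogue needs retesting when it comes from an insensitive platform or from different cells or conditions, because entries that do not respond to exosome loss can contribute chromatin features that true members lack. Your entries were selected for that very response, using deep, replicated data from the same clone and protocol. Go straight to the profiles.

1. Confirm that the list and the MNase alignments use the same genome build.

2. Keep properly paired fragments of about mononucleosome length, such as 120 to 180 bp. Calculate coverage and normalise each library for depth. If you have replicates, check that they agree and average them.

3. Assemble reference sets of protein-coding genes and stable noncoding transcripts expressed in these cells.

4. Extract a 500 bp window centred on every start and another on every end, reversing those on the minus strand. Do not stretch transcripts to a common length, since that distorts nucleosome spacing.

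5. Plot the mean at each position for the complete list and both reference sets. Obtain confidence bands by resampling loci.

6. Compare the boundaries with independently mapped ends, such as CAGE starts and 3′ end sequencing that captures unstable RNAs. Ends inferred from coverage are usually less precise than starts.

7. Before interpreting a dip, look at neighbouring genes. These transcripts begin beside active promoters and often share a depleted region with them. Also consider the preference of MNase for AT-rich DNA, ideally using a naked DNA digest.

The resulting curves can be reported as the profile of the class. Should the 3′ curve be featureless, say that it shows no well-defined depleted region, because scattered termination sites could smear out depletion at individual loci.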